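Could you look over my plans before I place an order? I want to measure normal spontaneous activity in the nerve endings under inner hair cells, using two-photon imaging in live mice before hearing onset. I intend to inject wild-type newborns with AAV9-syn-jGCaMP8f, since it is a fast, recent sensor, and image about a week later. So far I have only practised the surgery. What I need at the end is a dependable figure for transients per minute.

Order Snap25-GCaMP6s mice instead, or cross NeuroD1-Cre to a Cre-dependent GCaMP6f line. Having enough indicator in these small endings matters more than its generation. Your injection could cost you about ninety percent of otherwise detectable transients, probably because dim terminals conceal weak ones. The evidence is slim and the cause unconfirmed, so benchmark any virus you still want against a transgenic.

Work at P4–P9, opening the apical bone without tearing the duct membranes. Film pillar and modiolar terminals for five minutes or longer. Replace breathing-defocused frames, correct drift and interpolate the gaps. Segment the mean image using top-hat filtering and Voronoi-Otsu labelling, then group terminals by nearest hair cell.

Using baseline fluorescence F0, calculate (F − F0)/F0. Score peaks that surpass twice the trace's standard deviation and span more than 200 ms at half height. Within each group, merge peaks falling within one second, then divide by minutes recorded.

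One to two events per hair cell per minute is typical. If you get far fewer, check whether your dimmest, noisiest terminals are also the quietest.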